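Picture a flat, vacuolated cell that stains for O4, a standard marker of myelin-forming oligodendrocytes. It is a rat fat stromal cell given the factor Sox10, and it hasn't fully converted. Count it, and you overstate your success. You need another marker and the cell's shape to tell the difference. A badge of identity earned in one setting can be worn by other cells elsewhere.

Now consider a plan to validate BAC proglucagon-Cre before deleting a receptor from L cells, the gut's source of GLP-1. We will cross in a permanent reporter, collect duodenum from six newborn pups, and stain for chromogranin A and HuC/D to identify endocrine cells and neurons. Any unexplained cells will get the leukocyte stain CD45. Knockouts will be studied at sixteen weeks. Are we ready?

Notice that exclusivity is being tested in one state and relied upon in another. Cells can acquire a label in between, and a short list of stains identifies only the candidates you thought of. Reprogramming changes which cells carry O4, and growing up could change which carry our reporter, though the mechanisms needn't be alike. We would certify the driver as clean and attribute every adult defect to L cells.

In fact, this driver labels hormone-negative mesenchymal cells in villus cores, undetected at birth but clustered by about day 18. We don't know their origin, but they can apparently generate a knockout phenotype, and none of our three stains would identify them. So collect at sixteen weeks, and change the panel to GLP-1, vimentin and α-smooth muscle actin. Score the lamina propria from the outset, searching many villus cores for spindle-shaped cells and strands, and classify each by position, shape and hormone together.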